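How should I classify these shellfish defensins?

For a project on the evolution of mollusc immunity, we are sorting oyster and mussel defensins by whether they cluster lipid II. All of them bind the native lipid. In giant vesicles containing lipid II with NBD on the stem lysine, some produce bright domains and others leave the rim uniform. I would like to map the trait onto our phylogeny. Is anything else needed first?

Treat the uniform group as unclassified for now. Defensins that engage the pentapeptide can fail to cluster a lysine-labelled probe while still assembling on native lipid II, so your tree might simply trace tolerance of the dye. How common this is remains unknown, since the evidence concerns one ligand.

Rescreen with NBD on the distal end of the isoprenyl chain. MraY and MurG will make the azido precursor from omega-azido undecaprenyl phosphate, UDP-MurNAc-pentapeptide and UDP-GlcNAc. Incubate 0.1 mM precursor overnight in 1:1 water/methanol with NBD-alkyne (0.3 mM), copper sulfate (0.1 mM), THPTA (0.5 mM) and ascorbate (1 mM), in darkness at room temperature. Isolate it on DEAE cellulose, measure phosphate, and use about 0.4 mol% in your vesicles, including untreated controls.

Also compare binding to labelled and native lipid II, remembering that intact binding does not guarantee intact assembly. Assign the trait only after a dye-free test, such as atomic force microscopy on bilayers with 1 mol% native lipid II and on bilayers lacking it.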